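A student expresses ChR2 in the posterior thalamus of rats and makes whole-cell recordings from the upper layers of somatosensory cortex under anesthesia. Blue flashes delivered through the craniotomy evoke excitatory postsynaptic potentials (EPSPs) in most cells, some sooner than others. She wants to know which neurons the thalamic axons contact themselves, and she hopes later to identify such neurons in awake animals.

**1. What is the usual test, and why is it a poor default here?**

In slices, tetrodotoxin (TTX) silences evoked release and 4-aminopyridine (4-AP) rescues direct responses. In vivo, brightly lit terminals can release transmitter in TTX alone, so routinely including 4-AP adds a needless convulsant. Slice doses of TTX might also leave deep neurons firing and relaying input.

**2. What should she do instead?**

She should record responses to 2 ms flashes at about 20 mW in a 400 µm spot, then put 1 mM TTX alone on the cortex. Once current injection fails to evoke spikes, she repeats the flashes. Monosynaptic EPSPs persist, while relayed ones vanish. Because the evidence comes from mouse motor cortex, she should confirm that a known direct rat pathway survives.

**3. How can she classify cells in awake rats?**

She should test roughly 15 cells and find the pre-drug onset latency that best separates surviving from vanishing responses, probably near 5 ms. That cutoff classifies further cells under identical light. If the groups overlap substantially, she still needs TTX.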